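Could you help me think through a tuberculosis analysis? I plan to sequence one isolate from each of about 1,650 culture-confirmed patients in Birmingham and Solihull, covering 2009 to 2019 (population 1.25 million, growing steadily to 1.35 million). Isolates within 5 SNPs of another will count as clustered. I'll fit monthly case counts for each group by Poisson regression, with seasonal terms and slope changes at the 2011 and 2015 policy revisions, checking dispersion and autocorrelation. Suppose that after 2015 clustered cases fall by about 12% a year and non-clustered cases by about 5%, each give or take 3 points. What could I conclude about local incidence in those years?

A resident with tuberculosis reaches the final number by being diagnosed, yielding a culture, being sequenced and entering one of two groups. Culture-negative and undiagnosed patients drop out along the way. A constant loss leaves the trend intact, whereas mimicking this decline would require capture to deteriorate by roughly a quarter to a third over four years. Nothing suggests that, and notification totals would readily reveal it.

At clustering, patients diagnosed near 2019 may lack partners who have yet to fall ill. This can steepen the clustered decline and flatten the non-clustered one, but it only moves patients between groups. Since both groups fall, it cannot explain the overall decrease.

The counts must then become rates. Growth from 1.25 to 1.35 million is about 0.8% a year, far smaller than either decline, and steady growth cannot create a bend at 2015. Omitting it slightly understates the improvement in both groups equally, which a log-population offset corrects.

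The reasonable conclusion is that the incidence of culture-confirmed tuberculosis fell after 2015, by about 13% a year per head for clustered disease and 6% for non-clustered disease. The combined fall is roughly 8 to 10% a year, depending on the mix. The steeper clustered decline is compatible with reduced local transmission, but that gap is less secure than the overall fall, and the timing alone does not show that the policy revision caused either.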